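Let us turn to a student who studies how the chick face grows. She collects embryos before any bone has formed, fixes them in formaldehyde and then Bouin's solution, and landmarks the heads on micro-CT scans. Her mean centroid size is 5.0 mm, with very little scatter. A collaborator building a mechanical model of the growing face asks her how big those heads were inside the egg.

Her provisional answer should be about 6.8 mm. In embryonic mouse heads, Bouin's can take away 26–27% of linear size, well past the customary 10–20%, and no scanner calibration reveals that loss. So she divides by the fraction retained, 5.0 / 0.735, and reports both numbers beside her estimate. Centroid size is a length, so she takes no cube root.

But she has borrowed a mouse factor. Its support is thin, laboratories get mixed results, and chicks may differ. To check, she should stage fresh embryos and photograph them submerged in a constant pose, then repeat after fixing and after scanning. Using the same landmarks, she divides the final mean centroid size by the fresh mean, and that fraction replaces 0.735.

Could she just change fixative? Formaldehyde with glutaraldehyde takes only about 2–8% from mouse heads, but a head can keep its size and still deform during a scan in air. Before anyone models that face, she should superimpose the landmarks, adjust for stage and measure each head's Procrustes distance from its fresh shape.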